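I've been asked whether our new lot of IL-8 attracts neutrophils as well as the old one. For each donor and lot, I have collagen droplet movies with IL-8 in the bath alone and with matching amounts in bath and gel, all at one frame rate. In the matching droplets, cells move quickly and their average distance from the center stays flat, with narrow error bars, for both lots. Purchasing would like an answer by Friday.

My plan is to take bath-only outward velocity minus matched-droplet outward velocity and compare the lots. Could that throw away signal? It could if the matched cells were creeping outward, as can happen even with equal IL-8 added on each side. One unproven explanation is that collagen holds some of the chemokine and leaves a shallow gradient.

But my matched cells are moving fast and getting no farther from the center, and the error bars leave little room for hidden drift. That holds for both lots, so neither will be shortchanged. I'll subtract as planned.

For every movie, I'll average the frame-to-frame change in radial distance and divide by the frame interval, over one shared time window. Subtracting the matched value gives me a response for each donor and lot. I'll then take new minus old within each donor and put a confidence interval on the mean. If that whole interval falls within the difference the lab is willing to accept, I'll recommend the new lot.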